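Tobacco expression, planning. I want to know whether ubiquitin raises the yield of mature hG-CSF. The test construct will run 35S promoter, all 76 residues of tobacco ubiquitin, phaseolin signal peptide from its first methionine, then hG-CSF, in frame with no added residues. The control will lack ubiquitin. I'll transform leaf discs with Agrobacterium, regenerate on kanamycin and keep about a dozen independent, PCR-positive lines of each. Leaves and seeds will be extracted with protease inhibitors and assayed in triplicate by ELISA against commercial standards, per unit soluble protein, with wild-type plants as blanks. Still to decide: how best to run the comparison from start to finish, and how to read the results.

Run the comparison as designed, treating each independent line as one replicate. Grow both groups together in randomised positions, harvest leaves of matched age and mature seeds, and extract identically. Mix both groups across ELISA plates, dilute into the standard range, subtract wild-type blanks and average the triplicates. Compare all lines on a log scale, separately for each tissue, and report the fold difference with its confidence interval. A convincing upward shift means ubiquitin raises yield, while a wide interval spanning no change is inconclusive.

Lines are the right unit because insertion site and copy number can shift expression severalfold. A dozen per construct should reveal a large benefit, though a modest one could be missed.

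Could retained ubiquitin obstruct the signal peptide and leave a fusion protein? That would require cleavage to fail, but plant deubiquitinating enzymes cut rapidly after Gly76, and the following methionine is readily accepted. The exposed signal peptide will then direct ER entry and be removed as in the control, so both constructs should yield the same mature hG-CSF.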